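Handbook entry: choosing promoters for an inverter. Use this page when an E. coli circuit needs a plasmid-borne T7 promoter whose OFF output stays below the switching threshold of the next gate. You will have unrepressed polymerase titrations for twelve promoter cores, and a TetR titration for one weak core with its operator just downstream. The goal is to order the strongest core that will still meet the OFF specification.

1. Calculate each core's drive, x = polymerase level/activation constant. T7 promoters leak at saturating repressor, increasingly with drive, so competitive binding alone approves cores that are too strong.
2. Measure each assembled promoter without polymerase, to separate background from leak.
3. Fit the TetR titration with δx added outside the binding fraction. Refit for each operator arrangement, because leak depends on it.
4. Predict each floor as background + δx, and test a much stronger core, since selection depends on transfer.
5. If that floor matches, order the strongest core meeting specification. Otherwise, measure each candidate.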